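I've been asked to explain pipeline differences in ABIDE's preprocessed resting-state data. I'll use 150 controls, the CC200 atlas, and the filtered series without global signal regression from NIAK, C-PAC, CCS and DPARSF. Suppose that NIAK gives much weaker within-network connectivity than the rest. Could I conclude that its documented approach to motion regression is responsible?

I would be choosing a culprit from a written account of processing that I never saw. That works only if the steps listed as shared were all carried out. Any that wasn't becomes an extra difference between the arms, and one that no reading of the methods will reveal.

Filtering is such a step here. For reasons unknown, NIAK's "filtered" series in this release are identical to its unfiltered ones, whereas the other three are band-passed. That should blur NIAK's networks slightly, and I'd be charging the blur to motion regression. I shouldn't overcorrect, though: filtering shifts z by only about 0.02–0.06, which is unlikely to account for a large gap.

So I couldn't draw that conclusion. First I'll fetch both variants from all four pipelines and find each subject's maximum absolute difference, where zero marks an option that did nothing. Next I'll inspect spectra, using each site's repetition time, for attenuation above 0.1 Hz. Then I'll recompute the within-subject gaps in z, network by network, using unfiltered series throughout. My report will lead with the mismatch and how much the gap changes on matching. Motion regression stays an untested explanation for the remainder until I vary it alone.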